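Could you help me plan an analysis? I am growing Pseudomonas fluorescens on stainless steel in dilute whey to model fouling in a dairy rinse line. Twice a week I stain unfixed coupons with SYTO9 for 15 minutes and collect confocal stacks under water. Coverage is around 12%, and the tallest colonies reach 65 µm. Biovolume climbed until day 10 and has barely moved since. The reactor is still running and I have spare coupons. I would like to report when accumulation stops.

Before naming a day, establish whether your colonies stain all the way through. Even a thin, patchy film can hold most of its cells in dense clusters that appear as bright shells. Voxel counting then misses more as they grow, so a severalfold increase can look flat in every replicate.

1. Open XZ and YZ sections through the largest colonies at every time point. Look for dark interiors, which projections can hide.
2. On your oldest biofilm, increase dye concentration or staining time until the interiors stop brightening. Check background on sterile steel.
3. From now on, divide each sampled coupon between imaging and independent measurements. Precut steel makes this easier. Start fresh coupons to cover the early ages.
4. Sonicate the unimaged piece for about three minutes in filtered, dechlorinated water. Scrape, rinse, pool the liquids, and record the volume.
5. Count total cells by flow cytometry with SYBR Green I, and intact cells with SYBR Green I plus propidium iodide. Obtain intracellular ATP by subtracting ATP in a 0.1 µm filtrate from total ATP. For each, amount per area equals concentration × pooled volume ÷ sampled area.
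6. Calculate biovolume per area as foreground voxels × voxel volume ÷ imaged area. If colonies are hollow, label this a lower bound. Fill their outlines slice by slice and report that value too, remembering that it may include real voids.

If counts and ATP keep rising while colonies look hollow, take the trend from those assays and use the images for structure. If all three measures level off and colonies stain throughout, your plateau is supported.

Poor dye penetration is the likely cause of dark cores, but light attenuation and cavities are also possible, so validate stronger staining and filling against your counts. Those counts can themselves be biased by clumps, sonication damage, or extracellular DNA.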